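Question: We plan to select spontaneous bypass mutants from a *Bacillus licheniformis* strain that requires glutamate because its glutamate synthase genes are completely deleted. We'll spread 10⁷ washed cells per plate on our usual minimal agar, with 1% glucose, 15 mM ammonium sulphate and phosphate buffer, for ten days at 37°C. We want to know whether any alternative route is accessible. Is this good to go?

Best answer: People usually worry about simple revertants, but a complete deletion rules those out.

I'd look instead at letting one habitual concentration decide whether a capacity exists. Levels that suit a vigorous responder can draw nothing from a sluggish one. For unknown reasons, glutamine-starved cancer cells can ignore the normal dose of the inhibitor CX-5461 yet respond to a higher one.

Your ammonium level suits the pathway that you deleted, so you could miss a makeshift route and report that there isn't one. This happens in *B. subtilis*, though in your species it remains a suspicion.

A bypass that starts out inefficient may need several times the usual substrate before it can be selected. Add plates with 50 and 134 mM ammonium sulphate, and with 134 mM plus 74 mM urea, checking that your wild type tolerates each. Colonies confined to those plates would show that the usual recipe was hiding a route. Try this before scaling up or starting serial evolution.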